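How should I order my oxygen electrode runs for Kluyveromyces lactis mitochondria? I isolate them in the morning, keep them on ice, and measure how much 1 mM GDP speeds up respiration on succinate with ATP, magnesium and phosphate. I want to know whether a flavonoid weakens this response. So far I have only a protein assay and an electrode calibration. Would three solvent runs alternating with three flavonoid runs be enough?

Best answer: Run one untreated GDP trace before that series, and decide now to report it separately.

In fresh baker's yeast mitochondria, GDP can raise respiration about 2.3-fold on the first run but only about 1.25-fold afterward, a level that holds for hours. That first increment is roughly five times the others. Included among three controls, it would make an inert flavonoid look nearly 60% inhibitory. Alternating cannot help, because only one group gets the first run.

Log every run's time since isolation, and calculate its response as the rate after GDP minus its own baseline. Starting 15–30 minutes after the first trace, repeat solvent runs until two in a row agree within your usual repeatability. Only then interleave solvent and flavonoid in balanced order, choosing the number of replicates from the plateau's scatter. Close with solvent to check that the level held.

The evidence comes from one laboratory and one baker's yeast strain, so K. lactis may differ. Your opening controls will show whether it has the same drop.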